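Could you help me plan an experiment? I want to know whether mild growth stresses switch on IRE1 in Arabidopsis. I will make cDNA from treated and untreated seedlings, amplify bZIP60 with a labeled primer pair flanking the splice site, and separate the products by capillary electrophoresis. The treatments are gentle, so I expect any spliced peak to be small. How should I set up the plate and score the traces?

Reserve wells for replicates of fresh genomic DNA and for a no-template reaction. This assay gives a faint peak at the spliced position even when nothing has been spliced, and genomic DNA gives it too. If you score every small peak as splicing, inactive samples will look active.

Match the genomic DNA to the amount of unspliced template in your samples, and put everything through the same PCR conditions and capillary run. Add cDNA from an IRE1 double mutant if you have one, since it also controls for reverse transcription.

Read the no-template trace first. If it has the peak, clean up and repeat. If it is clean, set a threshold from the genomic DNA replicates, such as their mean plus three standard deviations, and compare each uncorrected sample signal with it. Report anything below it as "not detected above background."

For samples that clear it, subtract the genomic DNA signal, provided that signal is stable. The mutant should correct to about zero. Credit a stress with activating IRE1 only if its samples clear the threshold and exceed the untreated seedlings.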